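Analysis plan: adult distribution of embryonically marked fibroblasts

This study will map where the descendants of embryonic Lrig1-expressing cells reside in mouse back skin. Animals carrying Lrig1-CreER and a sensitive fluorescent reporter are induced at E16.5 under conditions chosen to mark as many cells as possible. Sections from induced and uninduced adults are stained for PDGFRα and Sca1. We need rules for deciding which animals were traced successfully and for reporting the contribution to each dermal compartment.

A hasty analysis would reject valid animals for having reticular label. Sparse induction marks mainly arrector pili and dermal papilla, but efficient induction also marks papillary dermis, abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. We will therefore establish efficiency in a pilot litter, retain animals with deep label, and judge leakiness from uninduced mice. For each animal and compartment, we will divide reporter-positive PDGFRα+ cells by total PDGFRα+ cells, keeping the sheath separate. Evidence on the reticular fraction is thin, so we will measure it without presetting a limit.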